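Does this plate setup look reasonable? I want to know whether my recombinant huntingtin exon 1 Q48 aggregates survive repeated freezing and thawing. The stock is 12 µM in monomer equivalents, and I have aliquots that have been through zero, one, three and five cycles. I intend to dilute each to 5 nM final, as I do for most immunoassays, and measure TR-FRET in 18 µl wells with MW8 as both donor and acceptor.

Your 5 nM is well below the roughly 40 nM that MW8/MW8 TR-FRET needs, so every aliquot would probably look blank. Picomolar sensitivity belongs to the washed electrochemiluminescence format. Aim for 500 nM final by diluting the resuspended stock twelvefold and mixing 9 µl with 9 µl antibody mix containing 3 ng MW8-terbium and 30 ng MW8-d2. The limit is thinly documented, so first titrate twofold from a few micromolar to about 20 nM and choose a point high in the proportional region. Suspect antigen excess if dilution raises the signal.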